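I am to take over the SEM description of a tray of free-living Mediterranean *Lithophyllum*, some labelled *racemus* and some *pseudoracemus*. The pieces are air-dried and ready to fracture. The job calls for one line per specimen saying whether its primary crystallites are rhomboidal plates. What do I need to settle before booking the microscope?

My first instinct is to read the epithallus and meristem and stop. But these algae show well-formed rhomboids in the hypothallus alongside irregular shapes in the perithallus and, often, the epithallus. I could write "no" for a specimen that has them. Other labs' findings are mixed, so I'll compare the three tissues in a few of ours, using the same fracture and magnification and concealing the labels. I'll accept obvious rhomboids in the standard walls, and whenever those leave me unsure, I'll try the hypothallus before answering.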